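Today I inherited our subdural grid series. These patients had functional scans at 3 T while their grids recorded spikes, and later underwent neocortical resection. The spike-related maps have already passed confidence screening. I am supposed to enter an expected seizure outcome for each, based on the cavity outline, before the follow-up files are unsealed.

The grids were in place during scanning. Contacts suppress nearby signal, so the important activation may rank second, and a spared maximum alone cannot justify predicting failure. I will enter "poor outcome likely" only where no significant cluster was removed. Where only a weaker cluster was taken, or the main cluster was clipped with its peak just outside, I will enter "indeterminate". Forcing those cases into a binary call would add many false warnings. Support is limited and varies between labs, so I will check each group's outcomes after unsealing.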